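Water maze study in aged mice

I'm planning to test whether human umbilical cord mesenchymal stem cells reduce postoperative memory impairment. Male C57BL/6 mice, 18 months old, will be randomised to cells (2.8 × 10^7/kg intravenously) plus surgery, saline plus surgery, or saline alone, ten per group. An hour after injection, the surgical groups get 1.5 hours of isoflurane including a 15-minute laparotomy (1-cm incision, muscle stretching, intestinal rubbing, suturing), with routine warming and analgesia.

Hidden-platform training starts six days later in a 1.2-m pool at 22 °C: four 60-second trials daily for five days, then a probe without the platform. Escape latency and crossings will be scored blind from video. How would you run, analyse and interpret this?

Run it as planned, with two prespecified comparisons: saline plus surgery against saline alone to establish impairment, and cells against saline among operated mice to test protection.

Balance groups across surgery days, vary start positions, dry and warm mice between trials, and probe 24 hours after training. The dose is roughly a million cells per mouse, so inject a clump-free suspension slowly. Analyse daily latency with a mixed model including group, day and their interaction, with mouse as a random effect. Analyse crossings as counts, and report confidence intervals.

Could abdominal soreness slow swimming and mimic poor memory? It would have to persist through days six to eleven, whereas mobility after such a small laparotomy normally recovers within a few days. It is unlikely to explain a difference, and your videos will supply swim speed anyway.

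Longer latencies and fewer crossings after surgery, both improved by cells, would support reduced postoperative memory impairment. If surgery produces no deficit, the experiment cannot establish protection against one.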